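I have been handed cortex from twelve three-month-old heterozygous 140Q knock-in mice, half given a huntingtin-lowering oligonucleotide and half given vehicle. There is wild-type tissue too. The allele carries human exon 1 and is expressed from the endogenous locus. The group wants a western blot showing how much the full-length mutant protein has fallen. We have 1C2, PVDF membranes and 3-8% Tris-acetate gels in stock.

Does low expression in a knock-in call for different reagents? It would if I were blotting for the exon 1-sized fragment. At endogenous levels, 1C2 can miss that species despite its long polyglutamine tract, and PVDF can lose it. Although laboratories report mixed results, I would then try mEM48 on nitrocellulose and check it against a repeat-matched exon 1 control.

But the quantity requested is full-length mutant huntingtin. That protein stays visible on PVDF, and 1C2 detects it. Our usual blot suits the job, so I will go ahead.

1. I will homogenize the cortex in cold RIPA buffer with protease inhibitors and measure the protein concentrations.
2. I will run a dilution series of vehicle lysate to find a load within the linear range of detection.
3. I will load equal amounts on the Tris-acetate gels, which resolve large proteins well. Each gel gets both treatment groups, a wild-type lane and a high molecular weight ladder.
4. I will wet the PVDF in methanol, transfer overnight in a cold tank, and record a total protein stain.
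5. I will block, probe with 1C2 at our established dilution, wash, apply anti-mouse secondary, wash again and image without saturation.
6. I will locate the mutant band at roughly 350 kDa or above. It should be clear in the vehicle lanes and absent from wild type, since 1C2 prefers expanded repeats. That also checks that our reagents work.
7. I will normalize each band to total protein, divide by the vehicle mean on the same blot, and compare the groups with each mouse as one replicate.

I will report the result as the change in full-length mutant huntingtin, which is what the group asked for.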